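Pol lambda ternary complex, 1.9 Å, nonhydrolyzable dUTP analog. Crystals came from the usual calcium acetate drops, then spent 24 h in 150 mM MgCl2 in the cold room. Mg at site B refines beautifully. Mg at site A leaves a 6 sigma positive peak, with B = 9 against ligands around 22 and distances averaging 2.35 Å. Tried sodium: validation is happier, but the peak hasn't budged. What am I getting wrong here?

Site A most likely still holds calcium from the drop. In pol lambda it can stay mostly calcium after a day in cold, concentrated magnesium, even when site B has exchanged completely. The 2.35 Å distances suit calcium or sodium, whereas magnesium sits near 2.1 Å. But sodium and magnesium ions both have ten electrons, so your swap satisfied validation without adding density. Calcium has eighteen, which explains the peak and the low B.

Model calcium and magnesium as alternates with occupancies summing to one, starting near 0.7 and 0.3. Reset their B-factors to about 22, and refine without any leftover magnesium distance restraints. You want a flat map and a B close to the ligands. Repeat from a different split to check convergence, and report the occupancies as approximate.

To confirm it, calculate an anomalous difference map from your existing data, with Friedel pairs kept separate. Calcium should show more strongly than sulfur or phosphorus, while sodium and magnesium are essentially invisible. A blank map at 1 Å wavelength is inconclusive, so recollect near 1.9 Å if needed. If positive difference density survives full calcium, run a fluorescence scan for a heavier contaminant.

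To get magnesium into that site next time, the surest route is to grow the crystals with magnesium and no calcium. Otherwise, replace any calcium acetate in both soak and cryoprotectant, wash through several fresh drops containing the analog, and recheck the anomalous map, since calcium may still remain. Failing that, soak in 10 to 20 mM manganese, which binds more tightly and is easily verified by its anomalous signal.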